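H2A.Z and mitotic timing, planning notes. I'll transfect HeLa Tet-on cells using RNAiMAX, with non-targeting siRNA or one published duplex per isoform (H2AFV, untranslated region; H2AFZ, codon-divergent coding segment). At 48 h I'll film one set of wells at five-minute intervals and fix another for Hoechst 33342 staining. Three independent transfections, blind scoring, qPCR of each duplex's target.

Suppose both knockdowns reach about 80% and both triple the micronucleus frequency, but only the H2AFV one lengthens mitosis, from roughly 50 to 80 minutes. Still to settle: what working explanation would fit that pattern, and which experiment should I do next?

The working explanation is that both isoforms support faithful chromosome segregation, but H2AFV loss also causes an attachment or alignment defect that holds the spindle checkpoint on. H2AFZ loss may cause errors that the checkpoint misses. The next experiment is rescue of each knockdown with siRNA-resistant H2AFV or H2AFZ at near-native levels, scoring timing and micronuclei.

Could each duplex be depleting both isoforms? That would require substantial sequence matching, and these target regions where the transcripts diverge. Depleting both should also give similar phenotypes, whereas only one duplex delays mitosis, so cross-depletion is an unlikely explanation. If only H2AFV restores the roughly 50-minute mitosis, the timing role is specific to that protein.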